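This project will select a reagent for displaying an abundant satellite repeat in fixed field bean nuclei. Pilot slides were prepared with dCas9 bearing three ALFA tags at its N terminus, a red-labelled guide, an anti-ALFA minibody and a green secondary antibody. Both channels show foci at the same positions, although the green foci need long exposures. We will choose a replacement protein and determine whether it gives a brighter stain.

We will raise the tag count to twelve, placing six at each terminus. Signal scales nearly proportionally over this range, so a smaller upgrade to three per terminus would deliver only about half as much. We exclude twelve per terminus, which weakens labelling and raises background, and linker-only changes, since short linkers bring no measurable benefit. Because these expectations are thinly supported across targets, we will compare both proteins at matched concentrations in 25 to 50 nuclei each. We will report background-subtracted green divided by background-subtracted red focus intensity, alongside absolute brightness and background.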